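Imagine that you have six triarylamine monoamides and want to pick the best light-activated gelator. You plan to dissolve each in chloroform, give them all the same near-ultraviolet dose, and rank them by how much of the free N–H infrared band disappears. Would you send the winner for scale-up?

Photo-oxidation can erase free N–H absorbance just as bonding does. In the related trisamides, the loss far exceeds the few percent of radicals detected, and our monoamides may well behave similarly. Your winner could simply be the most oxidised.

So compare each with a dark twin, looking for oxidation bands in the neighbourhood of 1566 cm⁻¹ and 820 nm. Wherever they accompany the loss, one minus the ratio of free N–H area to its fully dissociated, neutral value is merely maximum bonding. Maxima cannot rank gelators. Choose among those compounds by scattering and gel tests.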